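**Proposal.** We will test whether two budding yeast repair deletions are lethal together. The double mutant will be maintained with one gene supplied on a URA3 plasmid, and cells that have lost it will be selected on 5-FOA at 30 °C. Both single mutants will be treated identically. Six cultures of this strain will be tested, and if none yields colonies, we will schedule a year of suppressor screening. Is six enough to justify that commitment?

**Review.** A bad batch of medium would be caught by your single-mutant controls.

I am more concerned that the maintenance device is assumed to be irrelevant once lost. If all samples have passed through the same device, its contribution and the genotype's cannot be told apart, however often the test is repeated. Your six cultures share one plasmid-bearing ancestor and one selection. Should that route turn poor survival into none, you would spend a year suppressing a lethality that the deletions alone don't cause.

I have no evidence of this for your strain. My caution comes from C. elegans, where the balancer in a parent can change the apparent viability of homozygotes free of it. Neither slx-1; him-6 nor mus-81; him-6 yields viable progeny from him-6/nT1, but both reach about 15–20% from the recommended stocks, with hT2 over chromosome I. This remains unexplained.

Before scheduling the screen, obtain the genotype another way. Sporulate a doubly heterozygous diploid that never held the plasmid, dissect tetrads, and genotype the colonies, including tiny ones. True lethality should leave the double-mutant class missing. If it grows, report both results and revise the screen.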